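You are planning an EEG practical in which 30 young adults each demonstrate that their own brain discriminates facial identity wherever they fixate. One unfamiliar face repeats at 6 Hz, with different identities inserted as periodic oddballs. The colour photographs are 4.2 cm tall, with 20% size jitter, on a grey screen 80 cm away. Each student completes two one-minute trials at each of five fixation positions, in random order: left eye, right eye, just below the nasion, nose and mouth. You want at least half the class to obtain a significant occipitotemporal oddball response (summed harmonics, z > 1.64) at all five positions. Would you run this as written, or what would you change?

The demanding part of this proposal is that each successful student must pass five tests. If outcomes were independent, each position would need about 87% detection for half the class to pass them all. Consistent differences between students relax that requirement, but the weakest position still caps the yield. Two minutes per position can suffice for a strong identity response, yet leaves little margin for a weakened one.

What, then, would produce a null result in a student who discriminates faces normally? Fatigue is an unconvincing candidate with only ten minutes of stimulation, and random ordering spreads adaptation across positions. The threshold is already lenient, and summing harmonics over occipitotemporal electrodes is appropriate. Mouth fixation may reduce the response, but that is part of the question being asked.

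Stimulus size is harder to dismiss. A 4.2 cm photograph at 80 cm subtends only 3 degrees. Such a face is recognisable, but here unfamiliar identities must be distinguished in about 167 milliseconds each, masked by their neighbours. A small image supplies less usable detail and is likely to evoke a smaller response. Even a fall in detection from 90% to 80% per position would cut the independent joint rate from 59% to 33%.

Size also weakens a positive result. Neighbouring fixation targets would be roughly half a degree to a degree apart, comparable to the gaze errors of untrained observers, with all internal features remaining in central vision. Five successes could therefore reflect nearly the same view five times. Simple pixel changes are a lesser concern, since the size jitter already limits their contribution.

I would enlarge the faces to about 10 cm tall, roughly 7 degrees at 80 cm, scaling the fixation positions with them, and keep everything else. The present size carries a real risk of missing the class target. I am confident enlargement makes the fixation comparison more meaningful, and moderately confident that half the class will then pass at all five positions.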